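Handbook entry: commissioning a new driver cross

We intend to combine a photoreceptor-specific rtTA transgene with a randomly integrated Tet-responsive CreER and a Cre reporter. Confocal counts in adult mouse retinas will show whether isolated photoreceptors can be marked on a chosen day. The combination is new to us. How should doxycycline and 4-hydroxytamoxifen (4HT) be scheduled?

Most people would pretreat adults briefly and escalate 4HT. With both components at Rosa26, however, doxycycline begun after about embryonic day 5 (E5) labels few or no retinal ganglion cells, despite high 4HT. That deadline is not established for this cross.

1. Record plugs, so early starts remain possible.
2. Compare starts at conception, E2–E4 and adulthood, fixing doses and injection day to isolate the schedule's effect.
3. Include doxycycline-only animals throughout, because exposure from conception allows recombination without 4HT in the Rosa26 mice.
4. Keep a schedule giving isolated cells and unlabeled controls.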